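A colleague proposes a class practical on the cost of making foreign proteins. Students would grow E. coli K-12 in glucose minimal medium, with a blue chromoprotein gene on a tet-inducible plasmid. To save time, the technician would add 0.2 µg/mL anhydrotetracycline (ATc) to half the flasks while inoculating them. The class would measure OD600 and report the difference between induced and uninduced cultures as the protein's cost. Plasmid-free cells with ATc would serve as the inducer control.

**Review.** An inducer and a vector can together slow growth without any foreign gene in the cloning site. In E. coli CFT073 in LB, 0.2 µg/mL ATc at inoculation slows cells bearing empty pASK-IBA3plus or pASK-IBA5plus, while plasmid-free cells are not significantly affected. If the teaching strain responds similarly, students will count that slowdown as the chromoprotein's cost, and the proposed control will not expose the mistake.

In the CFT073 system, adding the dose at OD600 0.5 produces no detectable empty-vector inhibition and still reveals a protein that arrests growth. Neither the problem nor the remedy can be taken for granted in K-12 on minimal medium, but that timing is the place to begin. I recommend these revisions.

1. Add a strain carrying the matching empty plasmid.
2. Have the technician start three independent cultures of each of the three strains before class, all without ATc.
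3. Have students split each culture at OD600 0.5 and add 0.2 µg/mL ATc to one part.
4. Have them follow both parts and establish that the empty-plasmid curves lie on top of each other.
5. Define the protein's cost as the shortfall relative to the empty plasmid induced at the same density.

A chromoprotein may impose only a modest cost, which could be missed in the few doublings that remain. There is thus a fair reason to want a longer exposure. To qualify an earlier start, the technician should first grow the empty-plasmid strain in the class's minimal medium and antibiotic, with and without ATc added at the intended time. If those curves overlap, the practical can use that time, keeping the empty plasmid as its reference.

Until that evidence is in hand, the handout should specify induction at OD600 0.5.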